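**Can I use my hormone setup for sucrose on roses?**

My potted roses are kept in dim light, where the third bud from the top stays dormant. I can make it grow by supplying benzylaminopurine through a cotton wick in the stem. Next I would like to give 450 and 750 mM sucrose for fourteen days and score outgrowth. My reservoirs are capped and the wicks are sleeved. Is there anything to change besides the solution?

**Best answer:** Reusing the wicks is the natural choice, but sugar at 300 mM or more can crystallize on the fibers despite sleeves, presumably through evaporation. A dormant bud might then simply be an underfed one. Keep both concentrations and change how they enter the plant.

Find the leaf at your third bud and take off every leaflet except the basal pair. Put the newly cut end of its central stalk, the rachis, straight into a 1.5 mL tube fixed to a stake. Your solutions need 154 and 257 g/L sucrose. Top up so that the end never meets air. On day seven, remove another 0.5 cm and put it straight back. Do that earlier if the tube stops losing more weight than an evaporation blank.

Feed control plants mannitol through the rachis at matching osmolarities, and retain your benzylaminopurine wicks as the positive control. Delivery during the second week is not well established, so keep weighing. If sugar goes in and the buds still stay dormant, that conclusion applies only to your light level.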